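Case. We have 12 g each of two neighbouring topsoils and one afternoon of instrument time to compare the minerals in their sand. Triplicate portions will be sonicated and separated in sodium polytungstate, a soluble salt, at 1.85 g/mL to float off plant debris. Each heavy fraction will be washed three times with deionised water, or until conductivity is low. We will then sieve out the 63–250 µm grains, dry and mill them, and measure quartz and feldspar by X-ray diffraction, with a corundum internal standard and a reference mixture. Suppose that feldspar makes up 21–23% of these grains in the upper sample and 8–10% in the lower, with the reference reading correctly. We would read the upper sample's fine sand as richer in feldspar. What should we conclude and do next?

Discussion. The first thing to settle is whether the preparation could have created this difference. Flotation at 1.85 g/mL is designed to separate light organic matter from minerals, and that is the job it has here. Quartz and feldspars have densities of roughly 2.55 to 2.75 g/mL, so both sink with a wide margin. A few grains could ride up on plant debris, but sonication loosens them, and there is little reason for such losses to remove over half the feldspar from just one soil.

Leftover tungsten could matter, since it absorbs X-rays strongly, and I know that polytungstate can form an insoluble precipitate with soil calcium that a conductivity reading would miss. Here, though, the soluble salt is washed out, and fine precipitate should mostly pass through the 63 µm sieve. Any remainder milled into the powder would attenuate quartz, feldspar and corundum broadly alike. It would take a very large, conspicuous contamination to dilute 22% feldspar to 9%.

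Sonication might break weathered feldspar into pieces smaller than the sieve opening, but your claim concerns the dispersed sand grains, and both soils receive the same treatment. Feldspar cleavage can also bias peak intensities through preferred orientation. Milling reduces that, the triplicates agree closely, and the reference mixture reads correctly. Natural feldspars may differ somewhat from the reference, which could shift the absolute values by a few points, but that is unlikely to close a gap of about thirteen points when each sample spans only two.

The triplicates describe these two samples, so they would not establish a trend across the site or show whether weathering or parent material caused the contrast. Your proposed reading claims neither.

I would conclude with good confidence that the upper sample's 63–250 µm fraction is richer in feldspar, by a factor of roughly two and a half. Use the afternoon as planned and, given those numbers, report the replicate values along with the size fraction and the reference result. No further control is needed for this comparison.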